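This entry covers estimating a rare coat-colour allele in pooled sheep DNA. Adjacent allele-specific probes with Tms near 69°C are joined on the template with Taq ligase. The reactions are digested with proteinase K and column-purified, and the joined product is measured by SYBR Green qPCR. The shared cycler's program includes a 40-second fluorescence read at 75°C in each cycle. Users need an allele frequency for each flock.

1. Check whether active ligase reaches the cycler. In real-time ligase chain reaction, it appears to create false product during reads, even above the probes' Tms, which calls for minimal holds and one lower-Tm probe per strand. Here, digestion and purification have removed it.
2. Keep the usual program and probes, because these reads cannot cause ligation.
3. Process standards and wild-type controls alongside the pools, since the initial ligation can still contribute background.
4. Read frequencies from the standard curve as usual, reporting numbers only above the quantification limit, where they are dependable.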